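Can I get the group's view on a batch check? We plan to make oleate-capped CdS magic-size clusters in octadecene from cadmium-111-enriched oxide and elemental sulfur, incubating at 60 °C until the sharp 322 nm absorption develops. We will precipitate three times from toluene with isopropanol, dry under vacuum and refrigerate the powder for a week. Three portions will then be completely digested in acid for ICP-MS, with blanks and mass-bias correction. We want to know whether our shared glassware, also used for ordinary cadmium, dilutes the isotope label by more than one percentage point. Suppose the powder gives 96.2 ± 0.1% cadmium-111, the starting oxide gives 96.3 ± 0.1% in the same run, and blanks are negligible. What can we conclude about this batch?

The powder reads 0.1 percentage point below the oxide. Treating the uncertainties as independent standard errors, the difference carries about 0.14 point, so it is indistinguishable from zero, and the upper limit on dilution is roughly 0.4 point.

Ordinary cadmium is about 12.8% cadmium-111. Lowering the label by a full point would therefore require about 1.2% of the cadmium to come from contamination, whereas the observed difference corresponds to about 0.1%. Mixing is linear, so there is no plateau where extra contamination could hide. A tiny preparation would be more vulnerable to residue than a large one, but that effect is already included in this measurement.

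I wonder next whether the processing could disguise anything. A much hotter or longer incubation could turn the clusters into larger particles, and repeated precipitation or a week of storage could strip ligands or change their structure. Those changes matter for the absorption spectrum, but they don't remove cadmium-111 selectively to any meaningful degree. Chemical fractionation is far too small to offset a one-point loss, and complete digestion counts the cadmium whatever form it has taken.

The measurement itself seems the more plausible place to be misled. Mass bias is corrected and should largely cancel between similar samples in one run. Detector saturation would distort the dominant isotope at high count rates, but it would have to depress the oxide reading by nearly a point more than the powder, landing them in coincidental agreement. Negligible blanks argue against contamination during digestion, and three agreeing portions make a patchy contaminant unlikely.

I conclude that this batch passes: the shared glassware did not dilute the label by more than one percentage point, and no dilution was detected at all. I am very confident of that, given the stated uncertainties, and would accept the batch without further isotope testing. The result applies to this preparation's cadmium composition, so it doesn't establish that the clusters survived storage or that the glassware will be equally clean next time.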